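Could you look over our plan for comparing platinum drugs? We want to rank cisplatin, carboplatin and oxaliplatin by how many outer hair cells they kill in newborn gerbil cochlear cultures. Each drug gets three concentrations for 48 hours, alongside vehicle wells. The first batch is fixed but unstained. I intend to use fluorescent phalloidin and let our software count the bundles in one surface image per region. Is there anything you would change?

Yes, I would label the cell bodies too. Cisplatin can leave a bundle standing after the body beneath it has gone, and your software would score that remnant as alive. If your drugs differ in how often they do this, two with similar toxicity could swap ranks.

Treat the fixed batch as a pilot. Stain every group with phalloidin and anti-myosin VIIa, then take stacks through the full cell depth over equal lengths at matched apical and basal sites. Follow each bundle down plane by plane, since flattening can superimpose it on an adjacent cell. Accept only those joined to a body, and list bodies lacking bundles separately.

Within each region, rank the drugs on 100 × mean treated intact count / mean vehicle intact count.

Also record the fraction of bundles without bodies at every concentration. Several percent is plausible for cisplatin, but that expectation comes from limited mouse evidence, and I would not assume it for gerbils or the other two drugs. Keep one scoring rule throughout the comparison.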